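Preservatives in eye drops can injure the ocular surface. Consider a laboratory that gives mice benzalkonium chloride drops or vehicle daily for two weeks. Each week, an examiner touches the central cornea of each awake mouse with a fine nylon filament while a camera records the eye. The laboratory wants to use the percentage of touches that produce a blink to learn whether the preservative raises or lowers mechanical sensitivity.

Blink counts arise from two events in every touch: the filament presses on the cornea, and then it lifts away. A blink may accompany either, and the two responses need not change together. Early after lacrimal gland removal, rat eyes can respond less to pressure while blinking frequently on release. Counting any blink then makes a reduced response look like hypersensitivity. Evidence for this pattern is narrow, so whether it occurs in preservative-treated mice must be checked by scoring the phases separately.

Apply the filament ten times per eye with a steady hold, keeping the tip and lids in view. Choose a force to which controls respond about half the time. On the recording, locate first contact and the moment the tip leaves the surface. Closure that starts in this interval is a pressure blink, including closure that dislodges the filament. A fresh closure immediately afterward is a release blink. Timing from contact alone is unreliable because the moment of removal varies.

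A one-second hold and a half-second release window are untested starting values. Refine them on blinded pilot recordings, keeping the window brief enough to exclude most spontaneous blinks.

Sort the N valid applications into pressure only (P), release only (R), both (B) and neither. At every time point, report three scores for each eye:

- Sensitivity, the primary outcome, is 100 × (P + B) / N.
- The release-only score is 100 × R / N.
- The combined score is the sum of these two.

Compare responses with unstimulated periods of the same length, since irritated eyes may blink more unprompted. Spontaneous blinking and capsaicin responses cannot validate the sensitivity score, as they can move against it.

Where sensitivity falls and the combined score rises, describe reduced pressure responses with increased release blinking, and examine epithelial nerve density if possible. Assign no cause to the release blinks. If they prove rare, the distinction will matter little.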